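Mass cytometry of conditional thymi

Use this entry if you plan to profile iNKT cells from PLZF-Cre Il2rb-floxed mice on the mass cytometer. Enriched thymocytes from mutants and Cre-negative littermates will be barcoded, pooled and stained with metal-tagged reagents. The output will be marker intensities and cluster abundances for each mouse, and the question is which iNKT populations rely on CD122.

1. Expect normal stage and subset abundances in unchallenged mice. Although germline Il2rb loss sharply depletes iNKT cells, this cross deletes late and incompletely and leaves them intact. An abundance comparison alone would invite the unsupported conclusion that none needs CD122.

2. Give CD122 a sensitive channel with little spillover. Deleted mature cells retain a little surface receptor, and you need to distinguish dim from absent. Include Bcl-2, a downstream target that falls markedly in those cells.

3. Include CD1d tetramer, TCRβ, CD24, CD44 and NK1.1, and assign stages 0 to 3. Leave CD122 and Bcl-2 out of the clustering, or cells may separate by the very signals you want to compare.

4. Stain an aliquot with the CD122 antibody omitted. This supplies a background for the channel at each stage.

5. If the allele has a deletion reporter, detect it with a metal-tagged antibody, since the instrument cannot read fluorescence. Expect few positive cells at stage 0 and progressively more afterward, with some mature cells remaining negative.

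6. Compare reporter-positive and reporter-negative cells within each mouse, which removes variation between animals. Expect similar stage distributions despite different CD122 levels. Normal maturation therefore cannot be credited solely to cells that escaped.

7. Calculate the remaining CD122 at each stage as (deleted − background) / (stage-matched littermate − background). Use untransformed intensities, because arcsinh scaling distorts ratios. Without a reporter, use all mutant cells in the gate and label the result a population average. Omit the ratio where littermate signal is itself near background.

8. Present these values beside the abundances, and describe the populations as tolerating the measured reduction. To ask which ones need CD122 at all, try CD4-Cre next and run it through the same panel.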